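A cell biologist would naturally assume that a moderate promoter is safe for a fluorescent reporter that is destroyed unless an RNA protects it. Yet even that can light up the negative control and shrink the contrast, probably because production outruns disposal.

An electrophysiologist might similarly trust reports that overexpressed TRPM6/TRPM7 channels resist inhibition by magnesium-ATP. Native channels are only partly protected, for unresolved reasons, so currents fall short of predictions. In both fields, a sensitivity evident at low abundance fades at high abundance.

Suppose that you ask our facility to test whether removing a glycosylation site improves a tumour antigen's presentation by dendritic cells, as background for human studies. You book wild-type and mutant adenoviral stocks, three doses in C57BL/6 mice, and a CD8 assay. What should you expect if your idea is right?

Our vector supplies the abundance here, and the mutation's effect is the contrast at risk. You could get a tie and reject a correct idea. Unlike weakening a promoter, diluting adenovirus may leave output per cell high while merely transducing fewer cells. That explanation is unproven, but an advantage can stay hidden across doses.

Before you drop the mutant, we advise a weaker comparison, starting with 1.5 µg of mRNA in lipid nanoparticles, intramuscular prime and boost, in ten mice per group. Because mouse cells can also miss a human effect, test both vectors in monocyte-derived dendritic cells, paired within about six human donors, and measure surface antigen and viability at 48 hours.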